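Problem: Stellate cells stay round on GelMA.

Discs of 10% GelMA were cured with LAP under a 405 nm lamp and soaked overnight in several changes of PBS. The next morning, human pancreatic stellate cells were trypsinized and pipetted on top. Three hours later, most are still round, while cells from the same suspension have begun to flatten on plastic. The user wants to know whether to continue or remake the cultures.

The usual approach is to allow more time for attachment and then check viability. Its only flaw is that it costs a day, and here it is the right choice.

Round cells deserve more suspicion when they were inside the GelMA during curing. Illuminated LAP generates radicals, the likely reason that even mild exposures can kill stellate cells. Cells destined for that treatment benefit from two hours in 5 mM N-acetylcysteine, washed out before embedding. These discs, however, were cured and rinsed before any cells arrived. The radicals are short-lived and were gone by morning, so pretreatment would have no curing damage to prevent.

Proceed as for any slow attachment.

1. Return the discs to the incubator in complete medium and leave them overnight. Cells often spread more slowly on hydrogels than on plastic, and an early medium change can dislodge them.
2. The next day, rock the plate gently under the microscope. Attached cells stay in place, and many should be extending processes.
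3. Inspect the floor of each well. If most cells have landed there, the suspension ran off the disc. Reseed in a small drop and let the cells attach before topping up the medium.
4. Apply a live/dead stain to a spare disc and a plastic control. Note any floating cells first, since rinsing removes them.
5. If both surfaces show substantial death, review the trypsin exposure, the medium and the health of the source flask. If only the discs do, check whether the seeding drop dried out.
6. If the cells are alive and attached, feed them on the normal schedule and follow their spreading over the next few days.

Keep the existing LAP concentration and lamp settings. Roundness at three hours is no reason to remake these cultures.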